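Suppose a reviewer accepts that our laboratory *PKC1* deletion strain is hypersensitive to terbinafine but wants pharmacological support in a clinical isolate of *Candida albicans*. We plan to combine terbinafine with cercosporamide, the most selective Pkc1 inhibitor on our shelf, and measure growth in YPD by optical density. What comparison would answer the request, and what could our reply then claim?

The density of a combination well arises from the antifungal's effect, the inhibitor's own toxicity, any tolerance lost through blocking Pkc1, and anything else that happens when those two compounds meet in a culture. The reviewer is asking about the third contribution.

First remove the other effects that can be measured separately. With blank-corrected readings, define the growth left by terbinafine as R₀ = OD(terbinafine)/OD(vehicle). With an inhibitor present, define R₁ = OD(terbinafine plus inhibitor)/OD(inhibitor alone). The denominator allows for toxicity, so R₁ below R₀ indicates enhancement.

An effect peculiar to the pair occurs only in the combination well, so this division cannot remove it. Nor can a fluconazole positive control, which contains a different pair. It follows that R₁ can fail to drop even when Pkc1 matters.

This is the danger with cercosporamide. In one clinical isolate in YPD, it enhances fluconazole and fenpropimorph but not terbinafine, although all three block ergosterol synthesis. Staurosporine enhances each of them, in keeping with the terbinafine hypersensitivity of laboratory deletion strains. The choice of inhibitor thus matters more than the arithmetic.

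1. Build the experiment around 37.5 ng/mL staurosporine and 2 µg/mL terbinafine in YPD, with vehicle and single-compound wells.
2. Since the pattern isn't established for other isolates, put 100 µg/mL cercosporamide on the same plate, with and without terbinafine.
3. Incubate for 48 hours at 30°C and read at 600 nm.
4. Confirm that each compound alone preserves most growth, adjusting doses if it does not.
5. Calculate R₀ and each inhibitor's R₁. A drop with staurosporine alone is no reason to withdraw the genetic conclusion.

Staurosporine acts on many kinases, so firm attribution in the clinical isolate would need deletion and restoration there. If it enhances terbinafine, offer that as the requested support, report the cercosporamide result alongside it, and rest the causal claim on the genetics in the laboratory strain.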